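"No signal crosses the agar" is the easy conclusion when a bacterium fails to colour a distant fungus. A thinner fungal lawn does respond, however, possibly because fewer cells divide the chemical signal between them.

Likewise, few spots need not mean few DNA breaks when an enzyme tags them with fluorescent nucleotides. Ordinary nucleotides probably outrun the dye and leave some ends unlabelled. Each weak readout may reflect rivalry for a limited resource.

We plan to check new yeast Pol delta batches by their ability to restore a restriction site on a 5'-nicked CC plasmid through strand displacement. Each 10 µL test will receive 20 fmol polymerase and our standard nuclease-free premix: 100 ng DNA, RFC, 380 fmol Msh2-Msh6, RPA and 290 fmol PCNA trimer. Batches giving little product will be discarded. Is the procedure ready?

The premix brings along a second claimant on something the tested enzyme requires, which can make a healthy enzyme look feeble. PCNA is the resource, and Msh2-Msh6, like the surplus cells or ordinary nucleotides, probably takes it. Good batches would be thrown away.

At this slight excess over PCNA, Msh2-Msh6 nearly abolishes displacement through its PCNA interaction, with no need to bind the mispair. Adding Exo1 or Rad27 restores yield, but the test then measures repair. Instead, prepare the premix without Msh2-Msh6, since even 0.4 per PCNA trimer inhibits partly. Run a trusted batch alongside, and score the displacement product, recognisable by one slow, flap-bearing fragment and one of normal size.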